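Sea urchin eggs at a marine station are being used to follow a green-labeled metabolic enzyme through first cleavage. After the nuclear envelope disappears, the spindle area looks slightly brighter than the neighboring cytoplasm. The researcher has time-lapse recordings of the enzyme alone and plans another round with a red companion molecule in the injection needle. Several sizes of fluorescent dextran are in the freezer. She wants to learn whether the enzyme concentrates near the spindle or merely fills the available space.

**1. Why is matching a dextran to the enzyme's size insufficient?**

Size does not guarantee passive behavior. In C. elegans embryos, dextrans of different sizes collect in the spindle region at about the same time, whereas polyethylene glycol (PEG) does not. A reference concentrated f-fold lowers the corrected answer f-fold, potentially concealing a slight enrichment.

**2. What should she try first, and how should she test it?**

She should begin with nonreactive, red-labeled PEG that intact nuclei exclude. The worm evidence is narrow, its mechanism is unknown, and it may not transfer to fully open mitosis. She must therefore image PEG alone, look for a spindle-to-cytoplasm plateau near one, and compare it with free GFP in other eggs. A clear excess calls for another dye or polymer.

**3. How does she then measure enrichment?**

For each color, she divides spindle intensity by concurrent cytoplasmic intensity to obtain N. After the validated tracer levels off, she reports E = N_enzyme/N_PEG alongside N. Values above one indicate more than space filling, without proving binding.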